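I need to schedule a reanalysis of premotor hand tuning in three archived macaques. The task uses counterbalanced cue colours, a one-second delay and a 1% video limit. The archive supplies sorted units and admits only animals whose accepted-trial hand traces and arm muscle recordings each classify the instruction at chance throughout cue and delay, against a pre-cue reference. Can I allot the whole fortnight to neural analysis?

Colour preference is the obvious objection, and counterbalancing answers it. The design does rely on a tolerance to define stillness, and tolerances can let through small differences that follow the condition. In a waiting monkey, a twitch of the cued hand may generate brief tuning that passes for selection.

For that to happen, though, the residual movement has to vary with the instruction. Ordinarily I'd spend the first days trying to decode the hand from each animal's motion, then look for tuning in those where decoding failed. The admission rule already restricts me to exactly those animals, and its muscle criterion covers arm tensing that a camera would miss.

The fortnight can go to the neurons. I'll compute cue and delay tuning as usual, in all three monkeys.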